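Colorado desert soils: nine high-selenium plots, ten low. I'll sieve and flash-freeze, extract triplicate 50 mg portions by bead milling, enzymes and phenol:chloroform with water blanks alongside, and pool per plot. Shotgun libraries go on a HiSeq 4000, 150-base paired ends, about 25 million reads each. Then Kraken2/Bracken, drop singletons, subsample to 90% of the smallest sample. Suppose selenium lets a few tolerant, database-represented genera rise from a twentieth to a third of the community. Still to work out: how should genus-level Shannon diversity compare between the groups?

If this comparison gave a wrong answer despite clean blanks, the cause would probably lie in which organisms were counted, since blanks reveal contamination but not losses. One candidate is sequencing depth. Even if only a tenth of 25 million reads were classified, a genus making up one ten-thousandth of those would receive about 250 reads. Genera rare enough to be missed or dropped as singletons contribute almost nothing to Shannon diversity. Depth could limit a richness inventory, but it is ample here, and common subsampling keeps the groups comparable.

A second candidate is selective recovery. Tough cells can resist lysis, relic DNA can dilute a change in the living community, and many soil organisms lack database relatives. To hide this effect, those biases would have to remove most of the tolerant genera's signal. Bead milling combined with enzymes makes that unlikely, and these genera are represented in the database. Their share of classified reads will, if anything, exceed their true share, probably enlarging the contrast.

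The expected size follows from splitting the community into two parts. As a rough illustration, take four equally abundant tolerant genera and a remainder with a Shannon index of 5.5 in natural log units, whose internal proportions stay the same. With the tolerant genera at a twentieth, the total index is about 5.5. At a third, it is about 4.8. That amounts to halving the effective number of genera, without any genus disappearing, and is far larger than read-sampling error.

Genus-level Shannon diversity should therefore be clearly lower in the high-selenium plots, by roughly 0.5 to 1 natural log unit, mainly through reduced evenness. The absolute values will describe the classifiable community, and observed genus richness may differ little.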